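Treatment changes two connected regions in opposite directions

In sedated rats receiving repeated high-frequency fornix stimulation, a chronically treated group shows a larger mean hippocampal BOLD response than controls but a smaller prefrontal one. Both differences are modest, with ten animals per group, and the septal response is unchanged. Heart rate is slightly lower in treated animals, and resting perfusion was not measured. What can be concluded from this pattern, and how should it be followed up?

The pattern does not establish altered hippocampal-prefrontal communication. First suspect more afterdischarges among treated rats, through chance or treatment, since these can accompany larger late hippocampal responses and weaker prefrontal ones. Opposite changes with an unchanged septum argue against uniform vascular scaling, although a regional treatment effect, perfusion, sedation differences and noise remain plausible.

1. Blind to treatment, classify sessions by whether the first hippocampal response stays elevated, an indirect afterdischarge marker. Report counts per group. If both classes occur, compare stable late trains within class and overall, since treatment may influence class.
2. Test the group-by-region interaction with animal as a random effect, report confidence intervals, and check sensitivity to heart rate.
3. Measure resting perfusion with arterial spin labelling, plus CO2 reactivity and blood pressure.
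4. Record field potentials in both regions under identical sedation, checking for afterdischarges. Matching electrical changes would support a neural explanation.

Report it as a provisional BOLD difference until replicated in a cohort powered for that interaction.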